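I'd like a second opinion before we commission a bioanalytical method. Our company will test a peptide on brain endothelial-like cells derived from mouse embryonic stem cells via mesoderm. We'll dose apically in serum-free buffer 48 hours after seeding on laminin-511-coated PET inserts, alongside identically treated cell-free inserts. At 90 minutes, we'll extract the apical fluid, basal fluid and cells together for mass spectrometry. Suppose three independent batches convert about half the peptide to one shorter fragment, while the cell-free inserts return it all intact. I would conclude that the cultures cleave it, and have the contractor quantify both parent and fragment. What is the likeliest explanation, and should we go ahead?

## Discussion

My first thought is that a peptidase on the cells is clipping a preferred bond. Endothelial cells commonly carry surface peptidases, and one dominant fragment in three batches fits that well. Still, I should see whether the fragment could appear without any cleavage in the living culture.

Chemical breakdown in buffer, a synthesis impurity or fragmentation in the ion source should also show up with the cell-free inserts, and those return everything intact. Proteases adsorbed from the seeding medium or carried in the laminin are covered too, since the blanks were treated identically. Sticking to plastic or hiding inside cells could mimic loss of parent, but neither creates a shorter peptide, and pooling the compartments means transport cannot pass for degradation.

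What the blanks cannot reproduce is lysis. Extracting cells together with the fluids could introduce the peptide to intracellular proteases it never met during the incubation. That would require the enzymes to stay active long enough to convert half the dose, which seems unlikely with a prompt denaturing extraction, and it is cheap to exclude.

I also wonder whether it matters that stem cell derivatives may be imperfect brain endothelium, or leaky at 48 hours. It would matter for a claim about permeability or metabolism at the real barrier. Your claim is only that these cultures cleave the peptide, which holds whichever cell is responsible and whichever side the enzyme faces.

So I am fairly confident that the explanation is ordinary proteolysis by the cultures, most likely through a surface or released peptidase, and I would go ahead with quantifying both parent and fragment. I would just ask the contractor to include a time-zero sample, with peptide added to cells along with the denaturing extraction solvent, which should show essentially no fragment.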